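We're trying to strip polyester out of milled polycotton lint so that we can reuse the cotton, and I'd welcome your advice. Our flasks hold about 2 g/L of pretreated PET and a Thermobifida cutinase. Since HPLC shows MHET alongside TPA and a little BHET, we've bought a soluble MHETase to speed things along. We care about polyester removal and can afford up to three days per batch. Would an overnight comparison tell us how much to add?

An overnight test could reject a useful dose. Dissolved MHETase can initially slow polyester breakdown, even while cleaning up the liquor. The reward for removing inhibitory MHET may emerge only around two days, at moderate doses.

Keep cutinase fixed and add 0, 1, 2, 3 or 6 MHETase molecules per six cutinase molecules. Sample every 12 hours through day three. Estimate removal as total moles of TPA, MHET and BHET times 192.2 g/mol, over starting polyester mass. Choose whichever removes most at harvest, including zero. Evidence is mixed and textiles may differ, so retest on fresh lint.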